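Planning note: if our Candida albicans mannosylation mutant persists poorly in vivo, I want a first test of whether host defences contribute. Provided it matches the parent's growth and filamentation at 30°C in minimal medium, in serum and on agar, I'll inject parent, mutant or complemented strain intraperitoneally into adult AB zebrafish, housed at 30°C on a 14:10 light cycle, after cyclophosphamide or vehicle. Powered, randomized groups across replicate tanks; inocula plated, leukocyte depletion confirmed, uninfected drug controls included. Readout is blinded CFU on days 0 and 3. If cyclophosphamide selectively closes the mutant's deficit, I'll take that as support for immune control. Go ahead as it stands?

The reading I most need to exclude is that the mutant simply grows badly in a fish. Mannosylation defects can weaken the wall and disturb filamentation, sometimes depending on temperature, but I am making the comparison at 30°C, which is also where the fish will live. Culture can't reproduce every stress of the peritoneal cavity. Still, an intrinsic fitness defect should remain after leukocytes are depleted, so it would tend to leave the gap open. The complemented strain covers unrelated changes picked up during construction.

Could cyclophosphamide act on the fungus itself? It is a prodrug activated by the host, so adding it to a culture would tell me little. To mimic rescue, its metabolites would have to favour a wall mutant over both control strains, which seems unlikely. If the gap closed because parent counts fell, I would see that directly in the CFU. Whether the drug works in zebrafish, and whether they tolerate it, are already covered by the depletion check and uninfected controls.

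I also wonder whether immunosuppression might lift every strain and only appear to help the mutant. That is why the criterion is selective closure, meaning a larger rise in log CFU for the mutant than for the parent or complemented strain. Day 0 counts will expose unequal delivery or recovery, including any caused by clumping. A burden ceiling or heavy early mortality could blur the comparison, but three days is a short window, and my counts and tank records would give warning of either without another experiment.

Finally, cyclophosphamide affects dividing cells beyond leukocytes, so rescue would not identify a cell type or prove altered mannan recognition. I am claiming neither. I only want a first indication that host defences contribute, and broad suppression suits that question.

I'm reasonably confident that the design supports an inference of that size. Provided the growth and filamentation comparisons match, I'll go ahead as it stands.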